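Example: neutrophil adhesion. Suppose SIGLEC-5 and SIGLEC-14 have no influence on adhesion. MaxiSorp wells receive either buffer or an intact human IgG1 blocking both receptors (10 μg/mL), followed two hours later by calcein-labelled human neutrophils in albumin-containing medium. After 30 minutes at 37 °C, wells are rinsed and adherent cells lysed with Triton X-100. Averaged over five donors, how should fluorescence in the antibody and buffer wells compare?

Let's follow the antibody during those two hours. Assuming 100 μL per well, we add 1 μg of IgG to plastic that can hold roughly 0.5 μg over the wetted area. With no competing protein, we get a substantial coat, on the order of 10,000 molecules per square micrometre. Any antibody left in solution can block the Siglecs, but by our assumption that changes nothing.

Could albumin even out the wells? At a typical few mg/mL, it covers bare plastic within seconds to a minute, whereas cells take several minutes or more to settle. The buffer wells therefore become a weakly adhesive albumin surface. In the antibody wells, albumin fills gaps but displaces little IgG in 30 minutes.

Each neutrophil then lands on roughly hundreds of thousands of IgG molecules, carrying some 100,000 or more Fcγ receptors of its own. Even if only a tenth of the Fc regions are accessible, we get ample clustering, which activates β2 integrins and drives firm spreading within minutes.

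We should therefore see clearly higher fluorescence in the antibody wells, plausibly severalfold, through Fc-driven adhesion alone. To test the Siglecs, we should block the plate first and pretreat cells with Fab or Fc-silent antibody, alongside a matched irrelevant control.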